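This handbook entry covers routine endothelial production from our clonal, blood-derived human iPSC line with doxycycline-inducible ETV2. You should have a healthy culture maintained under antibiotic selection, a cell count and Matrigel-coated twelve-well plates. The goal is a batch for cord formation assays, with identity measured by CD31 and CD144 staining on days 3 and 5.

1. Plate 100,000–300,000 single cells/cm² in mTeSR with ROCK inhibitor. You need near confluence tomorrow, because the population will contract during induction.
2. The next day, start three days in plain DMEM/F12 with 1 µg/mL doxycycline. This choice matters most. Purity should top 90%, whereas staying in mTeSR leaves about a fifth of cells unconverted, and LaSR, though useful for mesoderm-based protocols, leaves most unconverted.
3. Read the bottle, and withhold supplements even when cells detach. Insulin alone reduces purity, and it is present in Advanced DMEM/F12 and standard B-27.
4. Reseed on day 3 at about 30,000 cells/cm² on collagen IV, in human endothelial serum-free medium with 20 ng/mL FGF2 and 2% B-27. Insulin is now acceptable, and this stage restores yield to around four cells per starting cell by day 5.
5. Check for even cobblestone morphology, because aggregates indicate incomplete conversion.
6. On your first run, compare media and three densities for purity and yield. The supporting evidence is narrow and other groups' results vary, so confirm that these conditions suit our line.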